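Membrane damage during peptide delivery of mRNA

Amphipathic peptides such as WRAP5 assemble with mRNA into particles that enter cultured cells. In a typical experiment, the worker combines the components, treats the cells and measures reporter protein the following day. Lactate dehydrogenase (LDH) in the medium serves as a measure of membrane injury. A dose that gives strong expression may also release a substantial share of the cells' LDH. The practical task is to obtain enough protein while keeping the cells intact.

First reduce the dose if possible. HeLa cells generally tolerate fresh WRAP5 particles at 1 μg of mRNA per 2 mL well.

Where more is required, treat storage time as a formulation variable. Same-day mixing assumes that storage can only do harm. Yet a dose that releases a fifth or more of maximal LDH when fresh may release very little, and still express well, after the assembled particles have spent one to three months at 4 °C. A gradual loss of free peptide is a plausible but untested explanation.

Begin about a month ahead, since the minimum useful interval is unknown. The peptide required, in nanomoles, is 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. For WRAP5, with five charges, ratio 5 requires 3 nmol per microgram. Dilute the components to equal volumes in 5% glucose and add the mRNA to the peptide. After 30 minutes, sonicate for five minutes and store the mixture at 4 °C. Retain unmixed peptide and frozen mRNA for a fresh control.

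Before transfection, dynamic light scattering should show diameters of 50–90 nm and polydispersity no higher than about 0.4. Another five minutes of sonication can restore a heterogeneous preparation. Expose cells for four hours in serum-free medium, because serum during uptake almost eliminates expression, and then add serum to 10%. At 24 hours, measure expression and calculate percent toxicity from LDH as 100 × (treated − untreated) ÷ (fully lysed − untreated).

Aged and fresh preparations must share a plate and a blot, as separately normalized blots cannot demonstrate equal potency. Choose the aged preparation when expression is adequate and toxicity is lower, preferably well under 20%. A collapse in both suggests lost material.

Support for this practice is limited to WRAP5, HeLa cells and a reporter of about 1,000 nucleotides, and the size of the gain is uncertain. Other peptides, cells and longer transcripts need retesting. The practice should not be extended to lipid particles.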